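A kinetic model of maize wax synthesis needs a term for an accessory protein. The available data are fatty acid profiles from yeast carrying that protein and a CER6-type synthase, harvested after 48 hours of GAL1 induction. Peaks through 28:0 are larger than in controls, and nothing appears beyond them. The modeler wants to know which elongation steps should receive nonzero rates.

Each cycle adds two carbons. Harvested 30:0 therefore reflects flux through the 28-to-30 step, accumulated over time, minus losses. That flux depends on enzyme abundance and substrate supply as well as catalytic ability. Consequently, an absent peak under one regime cannot establish a zero rate constant.

For maize pairs, GPD expression, glucose and 72 hours together can reveal that step, although why is unresolved. Remeasure that way in two wild-type diploids, verifying trace detection with standards. Allow the step if the pair produces 30:0 while empty-vector and both single-gene controls do not. Otherwise, mark it undetermined.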